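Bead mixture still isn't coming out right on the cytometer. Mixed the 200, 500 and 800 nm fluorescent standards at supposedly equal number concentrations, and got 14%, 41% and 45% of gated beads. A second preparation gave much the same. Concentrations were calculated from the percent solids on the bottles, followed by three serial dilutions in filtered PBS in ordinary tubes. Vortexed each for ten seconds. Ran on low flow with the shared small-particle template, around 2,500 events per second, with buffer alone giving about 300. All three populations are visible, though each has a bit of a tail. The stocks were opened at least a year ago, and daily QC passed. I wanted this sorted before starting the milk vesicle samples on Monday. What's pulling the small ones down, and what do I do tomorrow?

My best bet is that the shared template's threshold or gate is cutting off part of the 200 nm population. The larger two agree, while the smallest is at a third of their level. A clipped population can still look distinct, and daily QC rarely tests that limit.

Next likeliest is a wrong starting concentration, since percent solids is nominal and number depends on diameter cubed. Aggregation and wall losses in PBS come after that, and aggregation would also explain bright tails.

Tomorrow, I'd work in this order:

1. Vortex the stocks and bath sonicate for about five minutes. Dilute each separately in filtered water in low-binding tubes, and run promptly.
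2. Run the 200 nm beads on the existing template, then trigger on fluorescence just above the blank. Compare beads per microlitre, or per minute at fixed flow. A jump in counts, or a scatter peak cut off at the old threshold, confirms clipping.
3. With the better settings, compare against 200 nm beads prepared the old way. Fewer singlets in the old preparation means handling losses, and peaks at two or three times the singlet fluorescence suggest aggregates. If so, keep the new preparation.
4. Run the mixture at your usual concentration and at fivefold and 25-fold dilutions, subtracting the blank within each gate. If the small beads' share rises, coincidence was hiding them, so work where counts scale with dilution.
5. If the 200 nm beads are still low on their own, suspect the stock. Recalculate using the lot's measured diameter and the correct density, then check by nanoparticle tracking or borrow a fresh standard with a stated number concentration.

An uneven mixture needn't delay Monday, provided the 200 nm peak clears the threshold and dilutes linearly. Vesicles scatter much less than polystyrene of the same size, though, so plan on a fluorescent stain and trigger, with dye-only and detergent controls. Remove casein first, as its micelles overlap vesicles in size.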